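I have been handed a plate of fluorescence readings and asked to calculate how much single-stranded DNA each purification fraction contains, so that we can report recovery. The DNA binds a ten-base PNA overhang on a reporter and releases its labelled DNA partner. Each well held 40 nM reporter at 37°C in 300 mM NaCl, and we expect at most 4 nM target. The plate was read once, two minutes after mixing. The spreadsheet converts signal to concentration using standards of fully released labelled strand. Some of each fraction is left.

The spreadsheet assumes that every target molecule has already released a label, so I need to check the timing first. At the all-DNA rate of 10⁶ M⁻¹s⁻¹, two minutes would be enough. Displacement from PNA only approaches 10⁵ M⁻¹s⁻¹, even with ten overhanging bases, and shorter overhangs are slower still.

The fraction reacted is 1 − exp(−kRt). With R = 40 nM and t = 120 seconds, that is about 40% optimistically, or under 15% for k = 3 × 10⁴ M⁻¹s⁻¹. I would be understating recovery severalfold.

I cannot simply apply a correction, because these rate estimates come from one sequence family and may not fit ours. I will keep the reporter and rerun the fractions alongside a known amount of pure target, reading every 30 seconds for at least an hour. From t90 ≈ 2.3/(kR), I expect 90% signal in roughly 10 to 30 minutes.

I will confirm that the known target reaches its expected signal, fit each trace to F₀ + A[1 − exp(−k_obs·t)], and calculate recovery from the amplitudes A.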